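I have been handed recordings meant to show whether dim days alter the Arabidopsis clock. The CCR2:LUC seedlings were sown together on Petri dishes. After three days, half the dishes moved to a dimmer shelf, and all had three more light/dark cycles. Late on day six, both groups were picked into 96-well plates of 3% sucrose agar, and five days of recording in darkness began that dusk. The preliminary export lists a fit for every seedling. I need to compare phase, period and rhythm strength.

Those three further cycles make me check where the seedlings spent them. When seedlings go through light/dark cycles after entering 96-well plates, their rhythms in darkness can damp faster, fail to fit more often and peak about an hour later per cycle. Had the shelf treatment taken place in wells, I would need to ask whether it was merely changing that deterioration.

These seedlings spent the whole treatment on their original dishes. Both groups entered the wells at the same age, just before recording. There was no waiting period, so I can do the usual analysis.

First, I will match wells to treatments and plot the traces against hours from the starting dusk, looking over their shape and damping.

Second, I will choose one window covering at least three cycles and fit every trace over it by FFT nonlinear least squares, using identical settings for both groups.

Third, I will take phase from the second circadian peak. I will calculate each group's mean period and use the standard deviation of period to describe precision.

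Fourth, I will confirm that every seedling still fits in my chosen window and state the failure percentage. With no failures, the ordinary mean relative amplitude error already represents all the seedlings. It is simply the sum of their errors divided by their number, and a higher value indicates weaker rhythms.

Finally, I will report the differences between shelves with their uncertainty, keeping track of which seedlings shared a dish. If the dim group peaks later or damps sooner, I can read that as an effect of its growth conditions, as seen with this reporter on sucrose in darkness. The schedule gives me no reason to adjust the phases or request another run, so I will start on the plots today.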